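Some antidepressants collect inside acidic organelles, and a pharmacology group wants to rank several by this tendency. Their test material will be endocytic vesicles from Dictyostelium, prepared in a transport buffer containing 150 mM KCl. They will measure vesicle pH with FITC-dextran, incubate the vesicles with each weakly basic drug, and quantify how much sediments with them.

A weak base crosses membranes uncharged and is trapped by protonation. When its pKa is well above both pH values:

Free concentration inside/outside ≈ 10^(outside pH − inside pH).

Losing just 0.3 units therefore halves trapping. Monovalent ions exceeding approximately 25 mM can aggregate these vesicles and drain their acidity, possibly beyond rescue by ATP. Prepare them from the outset in low-salt 20 mM HEPES/Tris, pH 7.3, substituting 210 mM sucrose for KCl. This effect has not held everywhere, so verify pH and dispersion in each medium before ranking drugs.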